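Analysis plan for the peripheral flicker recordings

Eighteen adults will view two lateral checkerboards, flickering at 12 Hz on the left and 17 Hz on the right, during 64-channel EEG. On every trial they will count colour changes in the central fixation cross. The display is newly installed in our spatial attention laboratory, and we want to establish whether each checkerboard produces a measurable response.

A hurried decision to reject peak electrodes here would give up a sensitive measurement for no benefit. They can mislead when attended and unattended stimuli are compared, because modulation may arise ipsilaterally, away from the response maximum. Our participants always attend centrally, so there is no such contrast to miss.

We will therefore use the usual contralateral occipital sites, where these responses are strongest. After omitting the initial 0.5 seconds, we will Fourier transform detrended segments spanning whole cycles of both tags and compare evoked power at each tag with neighbouring frequency bins.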